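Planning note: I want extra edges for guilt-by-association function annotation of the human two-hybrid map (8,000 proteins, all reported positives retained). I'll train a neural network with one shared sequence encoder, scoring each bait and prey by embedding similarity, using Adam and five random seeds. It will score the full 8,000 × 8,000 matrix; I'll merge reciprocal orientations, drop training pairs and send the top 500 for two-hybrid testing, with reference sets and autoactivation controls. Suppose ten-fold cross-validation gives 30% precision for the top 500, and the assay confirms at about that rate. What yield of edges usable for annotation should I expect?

Multiplying gives 150 confirmed pairs, but an edge only helps annotation if it connects a protein to a different one. So I should work out what will actually fill those 500 places.

Assay false positives could inflate the count, although the reference sets and autoactivation controls deal with the main sources. Variation between seeds could shuffle the ranking, but would hardly change the kind of pair favoured. Homologues shared across folds could flatter cross-validation, yet the assay confirms at the same rate, so I have little reason to discount the 30% itself.

The scoring rule is more troubling. With one shared encoder, a protein paired with itself has identical embeddings. Under cosine similarity or a distance score, that is the best possible match, however long I train. An unnormalized dot product doesn't guarantee this, but still favours it. My full matrix includes 8,000 such diagonal entries. Merging reciprocal orientations leaves them intact, and dropping training pairs removes only those already in the training data. Thousands should remain to compete for 500 places. Because I retained all reported positives, homodimers also count as successes in cross-validation, and many proteins really do self-associate in two-hybrid tests. Both precision figures could be perfectly honest while describing self-loops, which transfer no function to anything.

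As written, then, I expect close to zero usable edges, rather than 150. I am very confident of that for cosine or distance scoring, and less so for a dot product, where some distinct pairs with large embeddings could get through. Counting self-pairs in the ranked list will settle it in a minute.

I'll mask the diagonal in both evaluation and ranking, then recompute precision before ordering any tests. I'll also tally close paralogues separately, since they are likely to rise to the top next and add little beyond what sequence already tells me. My revised yield will come from that new estimate, because the original 30% cannot be carried over.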